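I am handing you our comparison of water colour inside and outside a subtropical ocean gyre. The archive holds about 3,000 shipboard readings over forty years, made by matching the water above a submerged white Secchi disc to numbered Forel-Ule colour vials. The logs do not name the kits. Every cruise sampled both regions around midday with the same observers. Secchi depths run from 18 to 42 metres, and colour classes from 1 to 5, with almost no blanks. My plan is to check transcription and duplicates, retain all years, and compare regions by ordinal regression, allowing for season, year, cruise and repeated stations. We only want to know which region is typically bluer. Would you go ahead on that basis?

The unnamed kits catch my eye first, because vial solutions can fade and different sets need not match over forty years. To create a regional difference, though, kit errors would have to line up with region. Every cruise sampled both regions with the same observers, and presumably the same kit, so an odd set of vials or an unusual eye would shift both sides together. Your cruise term takes care of that, and midday sampling removes most of my concern about sun angle.

What about the disc itself? I know from water optics that colour seen over a white target differs from that of open water, and depends on how deep the target sits. The usual convention is half the Secchi depth, which here would mean about 9 to 21 metres, so the viewing path probably differs between regions. Could that reverse their order? The disc would sit deeper in clearer water, where the longer path removes more red light and leaves blue. Water with more plankton or dissolved organic matter absorbs more blue and should still look greener. This would matter for converting classes to satellite colour, or pooling them with readings made without a disc, but you are doing neither.

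Then there is the end of the scale. Very clear water can pile up in class 1, hiding differences among the bluest stations. If nearly everything in both regions were class 1, the comparison would say little. But your readings extend to class 5, across more than a twofold range of Secchi depths, and ordinal regression already treats the lowest class as open-ended. Ties there would cost some sensitivity without making the bluer region look greener.

I also wondered whether the clearest stations might have dropped out because observers found no matching vial. With almost no blanks, there is little room for that. Repeated stations and seasonal imbalance are already in your model.

None of these gives me a plausible route to the wrong ranking, and I am fairly confident the archive can answer your question. Yes, I would go ahead as you propose.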